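When resistance (R) and Kelvin-probe work function (φ) are measured together on a heated oxide gas sensor, it is natural to calibrate band bending with a dry oxygen series and read the analyte against that line. On flame-made, undoped γ-WO3 annealed at 500 °C, a sensor material normally operated near 330 °C, this calibration fails. A dry 0–20 vol% O2/N2 series gives a non-monotonic relation between R and φ, leaving no reference line. Yet 0–50 ppm acetone in dry air gives a conventional log-linear relation on the same material.

One possible explanation is that oxygen adsorbs as molecules rather than ions. This isn't established, and slow exchange of lattice oxygen could also be responsible. Whatever the cause, work function contains electron affinity and the bulk Fermi position as well as band bending, and dry gas does not guarantee that only band bending changes. A line forced through non-monotonic points has a slope that depends on which points were chosen, and any affinity change calculated from it inherits that arbitrariness.

Fitting the analyte series on its own is a workable alternative. Measure it at constant oxygen, reference both signals to dry synthetic air, and fit ln(R/R_air) = Δφ/(mkT). For acetone on γ-WO3, expect m somewhat above one, consistent with depletion-controlled transduction. Treat this as an apparent m, since a proportional affinity or bulk contribution can hide in a straight line.

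The failure does not extend to every oxide, or even to every WO3. SnO2 follows the classical exponential relation in oxygen-rich backgrounds. On ε-WO3 stabilized with 10 mol% Si, the pattern is reversed: oxygen gives a usable reference line, while acetone gives a steep, scattered relation in which φ nearly stops moving as resistance keeps falling. Oxygen calibration remains reasonable for films with a well-behaved oxygen series. Don't assume that either series is well behaved on γ-WO3 made by other routes, in humid gas, at other temperatures or with other analytes.

Check your own film at operating temperature by stepping dry oxygen from 20% to 0% and back, letting both signals settle at each step. Use the series as a band-bending reference only if ln R is linear in φ and retraces. If it is non-monotonic, leave it unfitted and report the analyte's own apparent m, provided that series is log-linear with shifts well above the probe's noise.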